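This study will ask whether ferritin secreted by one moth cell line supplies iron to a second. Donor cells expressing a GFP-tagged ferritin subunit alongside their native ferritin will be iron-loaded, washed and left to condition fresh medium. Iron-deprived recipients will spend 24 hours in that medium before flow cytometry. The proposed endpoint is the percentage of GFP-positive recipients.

A GFP signal reports how much tag a cell holds, which need not track the iron it has received. In cultured Drosophila prothoracic glands made iron-starved by AGBE knockdown, blood from iron-fed ferritin-GFP larvae relieves signs of starvation while leaving no detectable GFP. Ferritin is the probable carrier there, on indirect evidence. Should moth cells behave the same way, cytometry would score supplied cells as negative.

Iron gain will therefore be a second primary endpoint. We will wash parallel recipient samples, measure their iron by mass spectrometry and divide by cell number. Gain will be iron per treated cell minus iron per cell in unconditioned medium. Medium from iron-depleted donors will test dependence on loading, and an iron source these cells are known to use will show that the assay can detect a gain.

If iron rises, with or without GFP, we will compare ferritin-depleted and mock-depleted medium and attribute delivery to ferritin only if depletion removes the gain. We will report no detectable delivery only when iron stays flat, donor loading is confirmed and the positive control works.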